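What does it prove when something outperforms nothing? A compound nudges up a protein's melting temperature compared with solvent, and the nudge vanishes when one domain is removed. That sounds like a specific site, until detergent does the same, probably by clinging weakly to oily surfaces.

Or take cultured marrow cells that glow with identifying antibodies and stay dark without them. Some are mast cells, which also hold antibodies that recognize nothing relevant, and so get assigned to the wrong lineage.

Both comparisons mistake the behaviour of a whole class for a talent of one member.

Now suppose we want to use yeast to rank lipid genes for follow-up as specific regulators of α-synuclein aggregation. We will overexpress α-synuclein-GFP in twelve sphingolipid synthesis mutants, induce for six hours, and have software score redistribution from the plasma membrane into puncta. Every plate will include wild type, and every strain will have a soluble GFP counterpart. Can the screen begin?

The class here is membrane-targeted proteins, and α-synuclein is its only representative. Soluble GFP is our solvent blank, our tube without antibody. Mutants that mishandle any membrane cargo would therefore be promoted as aggregation regulators.

Indeed, deleting the sphingolipid gene ELO3 displaces harmless membrane-anchored GFP into puncta and makes it slightly toxic, while soluble GFP stays diffuse. Your other mutants need checking for this. Append the last nine residues of Ras2 or Ste18 to GFP, match vector, promoter and abundance, and confirm plasma membrane localization in wild type. Put it into all twelve mutants, and rank them by how much more they disturb α-synuclein than anchored GFP.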